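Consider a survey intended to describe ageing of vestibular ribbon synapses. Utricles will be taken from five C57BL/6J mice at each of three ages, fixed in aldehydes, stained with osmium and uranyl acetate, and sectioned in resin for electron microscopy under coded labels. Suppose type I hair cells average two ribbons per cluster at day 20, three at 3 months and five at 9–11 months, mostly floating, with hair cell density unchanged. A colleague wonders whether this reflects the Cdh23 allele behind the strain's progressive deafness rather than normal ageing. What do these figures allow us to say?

Osmium and uranyl acetate show ribbons as dense bodies surrounded by vesicles, so electron microscopy reveals both how they are grouped and whether they meet the membrane. Identical processing and coded labels make the counts comparable between ages, with the mouse as the unit of replication. Cadherin 23 is part of the tip link in the hair bundle, at the opposite end of the cell from the ribbons. The C57BL/6J allele is a mild variant that causes high-frequency hearing loss from early adulthood, followed by hair cell loss spreading from the cochlear base.

For that allele to explain these figures, it would have to disturb utricular cells enough to remodel their synapses. Vestibular hair cells do use cadherin 23, but this strain retains largely normal balance well after its hearing has declined, unlike mice with severe Cdh23 mutations. The unchanged hair cell density also shows that the utricle is not undergoing the cell loss seen in the cochlea. Moreover, clusters are already present at day 20, before the hearing loss appears. A subtle effect on the rate of accumulation cannot be excluded within one strain, but nothing here points to one, and deafness alone is a weak reason to attribute a utricular change to the allele.

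Provided the trend holds across the five mice in each group, the figures show that ribbon clusters in type I utricular hair cells enlarge with age, from about two ribbons to five, that these ribbons are mostly unattached, and that the change occurs without a fall in hair cell density. The step from day 20 to 3 months spans maturation, while the further rise by 9–11 months reflects adult ageing into middle life. It is reasonable to describe this as an age-related change in the C57BL/6J utricle, naming the strain as one would in any such survey.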